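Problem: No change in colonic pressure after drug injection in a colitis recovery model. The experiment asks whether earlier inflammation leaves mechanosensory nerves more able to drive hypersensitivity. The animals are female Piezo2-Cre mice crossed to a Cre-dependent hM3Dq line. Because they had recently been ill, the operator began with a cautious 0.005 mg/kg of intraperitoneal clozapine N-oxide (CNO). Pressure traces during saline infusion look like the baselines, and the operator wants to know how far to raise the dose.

These are females with hM3Dq throughout the Piezo2 lineage, so do not raise it. Above roughly 0.01 mg/kg, expect labored breathing, and ordinary male doses kill. Intrathecal CNO also causes dyspnea. Activation of lung afferents is suspected but unproven, and no safe, effective dose is established.

Remedy: Rebuild the cohort from Piezo2-Cre mice lacking the hM3Dq allele, including males as positive controls. Adding virus to the present mice leaves the danger in place.

Dilute about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry into 20 µL of saline. Inject the colonic muscle at four sites along 1 cm, about 3 cm from the anus, and allow two months. Record a baseline, give 2 mg/kg CNO intraperitoneally, and record within one to two hours while watching breathing. Confirm mCherry in T13–L2 and L6 ganglia and its absence from L4.

If traces stay flat: With verified expression and responsive males, the female result may be biological and does not justify more CNO. The evidence is limited and may not extend to colitis, so pilot with inflamed and uninflamed groups.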